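When does more sampling fail to help? Consider ecologists counting species of the diatom Pseudo-nitzschia with supposedly genus-specific PCR primers. In Arctic water, those primers also amplify a diatom of another genus, giving a product of plausible size. Extra bottles simply deliver the false species again.

Or consider OX40-Cre mice, used to delete genes in certain T cells. Deletion also occurs in healthy epidermis, so a disease that starts in skin cells can be blamed on T cells, however many litters are bred. Both tools reach beyond their advertised targets, and replication repeats the error.

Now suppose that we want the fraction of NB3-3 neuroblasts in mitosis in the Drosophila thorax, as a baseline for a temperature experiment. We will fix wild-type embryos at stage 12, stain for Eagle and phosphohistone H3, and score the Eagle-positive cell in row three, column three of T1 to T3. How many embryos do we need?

Eagle plus position is our primer pair, and the thorax is our Arctic water. It happens to contain five Eagle-positive neuroblasts per hemisegment, where the abdomen has four, and the extra cell, provisionally NB3-4, sits in precisely the place we chose. More embryos would give us an increasingly precise mitotic index for the wrong cell, and we cannot say whether it would be too high or too low.

So settle identity before sample size. Run a pilot with Msh and Engrailed added. Ignore the two Engrailed-positive cells, and score as NB3-3 the Msh-negative cell just lateral to Msh-positive NB3-4. Each embryo offers at most six. How often all five cells are detectable is unknown, so take both the usable yield and the variation between embryos from that pilot, and calculate your numbers from those.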